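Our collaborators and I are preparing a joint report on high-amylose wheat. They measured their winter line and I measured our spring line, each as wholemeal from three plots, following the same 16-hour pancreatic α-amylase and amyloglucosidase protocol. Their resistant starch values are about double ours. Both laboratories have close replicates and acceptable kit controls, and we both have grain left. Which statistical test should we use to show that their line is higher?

No test on those numbers can establish which line is higher. Your laboratories may have used different α-amylase lots, and that alone can produce a twofold gap on identical wholemeal. Matching activity labels do not exclude it, and kit controls and purified starch may show practically nothing.

Exchange grain and enzyme, and look up the lot numbers on the α-amylase bottles. If they match, obtain a second lot. In one laboratory, grind all six plot samples the same way and assay them together with each lot, sharing all other reagents. Add aliquots of normal and high-amylose reference wholemeals beside the kit controls, and correct for moisture.

Then estimate the winter-to-spring ratio and its confidence interval for each lot, with plots as replicates. Do not stop after the first lot. Flours respond unequally, so a clear lead with one can shrink to almost nothing with another. Call the winter line higher only if both support it, and show the estimates separately if they differ.

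This effect has been little studied, and the check will not reveal which lot is accurate.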